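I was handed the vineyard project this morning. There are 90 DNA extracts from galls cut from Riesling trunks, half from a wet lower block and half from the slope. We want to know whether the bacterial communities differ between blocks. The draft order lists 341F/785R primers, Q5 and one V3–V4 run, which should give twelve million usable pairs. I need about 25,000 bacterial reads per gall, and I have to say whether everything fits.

Most of this DNA is vine. With those primers I should expect four fifths or more of the reads to be chloroplast, and mitochondria will take much of what remains.

I will first align the primers against grapevine's chloroplast and mitochondrial small-subunit genes. If my reverse primer ends on a base that bacteria share and chloroplast lacks, that one mismatch can remove nearly all chloroplast reads without a blocker.

But Q5 proofreads. I should expect it to trim off the very base I am depending on and amplify chloroplast again. So my first order must specify a phosphorothioate bond between the final two bases. Plain Taq would be the alternative. Labs' experience is mixed, with one unexplained exception for an apparently unprotected primer in galls, so I will protect mine and test it.

Next I will check database coverage, requiring a perfect match over the last five bases. I anticipate losing almost all Cyanobacteria and some Chloroflexi, Planctomycetes and Synergistetes. If those matter in the wet block, I need another approach.

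My starting point is a single PCR with adapter-bearing primers: 30 cycles of 98°C for 30 seconds, 58°C for 30 seconds and 65°C for one minute, then gel purification. Those are NEBNext settings, which I must adjust for Q5.

I will sequence two extracts per block with both old and new primers, tallying bacteria and each organelle against vine references. If chloroplast survives, I will revisit the mismatch, bond and enzyme.

Only when it has almost vanished can I pencil in 30–90% bacteria, with mitochondria making up most of the balance. That range rests on little evidence.

Capacity is usable pairs times bacterial fraction, divided by the product of depth and pooling margin. Provisionally, 12,000,000 × 0.3 / (25,000 × 1.5) gives 96 galls. I will substitute my lowest pilot fraction before promising room for 90, and consider a mitochondrial blocker if we fall short.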